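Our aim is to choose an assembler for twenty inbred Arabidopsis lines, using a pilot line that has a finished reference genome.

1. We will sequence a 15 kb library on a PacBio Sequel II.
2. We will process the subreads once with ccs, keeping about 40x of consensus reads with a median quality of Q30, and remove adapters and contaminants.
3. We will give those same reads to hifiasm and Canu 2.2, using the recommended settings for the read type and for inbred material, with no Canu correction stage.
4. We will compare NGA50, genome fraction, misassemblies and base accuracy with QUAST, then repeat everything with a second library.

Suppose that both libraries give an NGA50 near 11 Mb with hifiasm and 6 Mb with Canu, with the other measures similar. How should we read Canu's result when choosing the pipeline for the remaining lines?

Consensus reads of about 15 kb at Q30 are HiFi reads, and that determines whether Canu has been treated fairly. Omitting correction would worry me with raw subreads, but ccs has already combined the repeated passes over each molecule. Canu 2.2 has a HiFi mode that deliberately skips the conventional correction stage and handles residual errors through homopolymer compression and overlap error adjustment. The recommended settings therefore run it as intended.

I next wonder whether the inputs could explain the gap. Both assemblers receive the same cleaned reads, and 40x is comfortable coverage for either. One unusual library might happen to favour one program, and NGA50 can jump with a few joins in a genome with only five chromosomes. However, getting the same gap from a second library makes a sampling accident unlikely.

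Heterozygosity can distort these comparisons because assemblers treat alternative haplotypes differently. Here the material is inbred and the settings reflect that, leaving little room for such an effect. I would also be suspicious of a larger plain N50, which can reward incorrect joins. But NGA50 breaks contigs at misassemblies and uses the same reference length for both assemblies. Since the finished reference belongs to the pilot line, true differences between accessions should not be scored as errors either. With similar genome fraction, misassemblies and base accuracy, I see no sign that hifiasm gains length by sacrificing correctness.

The likeliest explanation is that Canu stops at some repeats that hifiasm resolves, recovering much the same sequence in shorter pieces. I am confident in the ranking for this line, and reasonably confident that it will carry over to similarly sequenced inbred lines, although the margin will probably vary with their repeats.

I would read Canu's 6 Mb as a valid result showing lower contiguity on these data, and go ahead with hifiasm for the remaining lines.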